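A nanoparticle chemist would naturally assume that burning the coating off silver particles leaves only silver. After borohydride synthesis and acetone precipitation, however, sodium borate may be present too. It does not burn, so the silver content comes out high.

A polymer chemist might likewise assume that well-washed cellulose holds only polymer grafted to it. But insoluble polymer particles, caught during precipitation, swell the infrared signal. Both chemists trust a cleanup that lets through something their measurement counts.

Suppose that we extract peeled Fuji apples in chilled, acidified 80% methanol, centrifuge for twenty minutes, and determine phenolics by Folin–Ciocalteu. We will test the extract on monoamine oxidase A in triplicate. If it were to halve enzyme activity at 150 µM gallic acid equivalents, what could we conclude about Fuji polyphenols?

Again, a combined effect is being assigned to one survivor of a cleanup.

| Measurement | Credited to | Also included |
|---|---|---|
| Residue mass | Silver | Borate |
| Infrared band | Graft | Trapped particles |
| Inhibition | Polyphenols | Thaumatin-like protein |

We could conclude only that the extract inhibits. Substantial thaumatin-like protein stays in clarified apple extracts, and that fraction inhibits monoamine oxidase A when tested alone. Assigning everything to polyphenols risks overstating their role. Unlike masses, inhibitory effects may not add, so a calculated correction is unreliable.

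To support a claim about polyphenols:

- Run extract from 20–35 mg of flesh on reducing SDS-PAGE, looking for a Coomassie band near 33 kDa.
- Separate by non-denaturing gel filtration, continuing past one column volume.
- Confirm that the polyphenol pools have no band, and repeat their phenolic assay.
- Test those pools, the protein fraction and the crude extract against matched buffer blanks.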